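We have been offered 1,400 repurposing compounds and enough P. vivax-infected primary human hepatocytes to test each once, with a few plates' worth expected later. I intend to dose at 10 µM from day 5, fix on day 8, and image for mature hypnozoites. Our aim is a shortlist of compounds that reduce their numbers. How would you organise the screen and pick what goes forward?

Sort on host nuclei before you sort on parasites. Hypnozoite counts often rebound at doses that harm hepatocytes, so a simple inhibition cutoff could discard something that works at lower concentrations.

1. Count nuclei in every well and calculate loss as 100 × (1 − well count / vehicle mean).

2. Where nuclei are intact, call hits and negatives normally, and confirm the hits.

3. Where loss is about 20% or greater, mark the compound unresolved and retest it whatever its parasite count. Budget this as a precaution, since it may yield few hits and one well can miss much of the toxicity.

4. Use the later plates for duplicate twelve-dose series, diluting threefold from 50 µM. Determine the concentration giving 20% nuclei loss.

5. Leave points that show both toxicity and rebound out of the sigmoid fit, while displaying them on the plot.

Even 15–20% nuclei loss can create a false hit by lowering parasite counts. Shortlist the compounds that give reproducible inhibition, including partial inhibition, at doses with no nuclei loss.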